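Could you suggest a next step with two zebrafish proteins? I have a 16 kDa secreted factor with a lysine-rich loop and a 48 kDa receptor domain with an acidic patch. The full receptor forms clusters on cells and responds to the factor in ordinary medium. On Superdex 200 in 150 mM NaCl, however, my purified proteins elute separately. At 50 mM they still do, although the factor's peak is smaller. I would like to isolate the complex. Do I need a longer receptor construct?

Keep the construct for now and repeat the run at 5 mM NaCl. Your proteins probably bind through opposite charges, which salt screens while the column dilutes and separates the partners. Clustered receptors might compensate on cells, but your isolated domain has no such help. Even 50 mM can be ten times too much, and a complex that holds at 5 mM may mostly fall apart at 10 mM.

1. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use that for mixing and running. Add nothing from the old stocks, since 3% by volume of a 150 mM solution nearly doubles the salt.

2. Check any buffer substitution with I = ½Σcz², where I is ionic strength, c is each ion's concentration and z is its charge. The HEPES adds about 7 mM, while 20 mM phosphate adds over 40 mM.

3. Mix two moles of factor per mole of receptor, leave for five minutes on ice, and inspect for precipitate before injecting. If the proteins aggregate without salt, this route is unsuitable.

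4. Run the mixture and each protein alone, and look for shifted co-elution by SDS-PAGE. Free factor may stick to the resin. That loss is acceptable, but a missing peak does not demonstrate binding. Recover the factor with high salt and re-equilibrate thoroughly between runs.

5. Find the limit by comparing 5, 10, 20, 50 and 150 mM NaCl. The evidence for these thresholds is narrow, so yours may differ.

6. Confirm binding without resin, because low salt encourages nonspecific contacts. Start native mass spectrometry near 5 mM ammonium acetate and read the stoichiometry from the masses. Alternatively, use microscale thermophoresis in running buffer with 0.05% Tween 20 to see whether neutralizing the loop weakens binding.

Success would establish binding in this buffer. Its relevance in the fish, and any role for clustering, would still need testing.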